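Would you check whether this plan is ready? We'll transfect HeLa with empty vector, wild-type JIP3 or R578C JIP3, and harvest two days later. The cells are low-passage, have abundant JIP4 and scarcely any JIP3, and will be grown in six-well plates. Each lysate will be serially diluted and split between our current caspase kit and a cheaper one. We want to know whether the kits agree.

You are adding a protein to cells that already hold its functional counterpart, which can make even the normal form lethal. Expect apoptosis with both JIP3 constructs, in wild type's case probably because its activity adds to that of JIP4.

This misleads people when they use the gap between constructs to judge the mutation. Your comparison, though, is between two measurements of the same lysate. Whatever activated the caspases, both kits receive the same amount, and the dilutions and vector samples will supply a range of signals.

Go ahead without a JIP4 knockdown. Plot the paired readings, and see whether the kits give the same fold changes over their linear ranges.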